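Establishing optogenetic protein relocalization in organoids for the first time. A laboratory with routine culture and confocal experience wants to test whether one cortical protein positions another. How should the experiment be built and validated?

I'd use iLID to pull protein A to mitochondria and ask whether protein B follows or leaves the cortex. Tag both endogenous copies of A with mCherry-SspB, since untagged protein may hold B in place, and stably express iLID on the outer mitochondrial membrane. If A is a multivalent scaffold, trapping one tagged copy might still disrupt its complexes, so stain for total A before assuming that an untagged pool stays put. Start with the SspB micro variant, moving to nano if capture is weak. Give B a HaloTag with a far-red dye, because imaging GFP activates iLID.

Build it in stages:

- Confirm that tagged A localizes normally and that organoids retain their polarity in darkness.
- Optimize in monolayers, starting with low-power 488 nm pulses every 15 to 30 seconds. Choose cells with excess anchor.
- Move to small organoids near the coverslip, recording five minutes of baseline, 15 to 30 minutes of activation and then recovery. Binding reverses within minutes. Image throughout, since B may leave only briefly.
- Include dark controls and illuminated organoids lacking the anchor, plus an unrelated cortical marker to reveal general disruption. If A acts across junctions, check neighboring cells against distant ones before using them as controls.

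Measure cortical A and B over time in about ten organoids per condition across three independent cultures. Reversible loss of B supports dependence on A, while B appearing on mitochondria suggests that A can recruit it, though not necessarily directly.

If A won't leave the cortex, recruit it to an ectopic membrane patch or use a degron. Handle cultures under red light, and filter the transmitted light too.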